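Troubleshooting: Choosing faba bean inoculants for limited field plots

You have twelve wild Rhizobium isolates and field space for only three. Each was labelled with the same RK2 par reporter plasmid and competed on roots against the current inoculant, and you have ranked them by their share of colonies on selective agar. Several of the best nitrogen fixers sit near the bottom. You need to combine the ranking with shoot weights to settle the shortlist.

Verify the ranking first. Some wild isolates lose even par-stabilised plasmids, so selective counts could eliminate your best candidate. Grow each labelled isolate alone on plants without antibiotic until the usual harvest, plate nonselectively, and patch at least 100 colonies onto antibiotic to find the retained fraction, r. Keep the scores where r is near 1. Elsewhere, identify sensitive colonies from the competitions by strain-specific PCR, or approximate true counts as resistant counts divided by r before any subtraction. Rerank on the corrected shares, then shortlist isolates that combine competitiveness with good shoot weight.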